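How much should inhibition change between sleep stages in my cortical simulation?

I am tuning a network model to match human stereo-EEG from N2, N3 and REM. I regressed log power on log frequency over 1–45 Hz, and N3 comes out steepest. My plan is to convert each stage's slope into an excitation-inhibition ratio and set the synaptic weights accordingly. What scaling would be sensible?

Intracranial sleep spectra typically bend, and a regression line gets steeper when that bend moves to a lower frequency, even if the falloff beyond it is unchanged. Your conversion could therefore build in an inhibition difference that the recordings do not support.

Get new calibration targets first. Refit each spectrum with oscillatory peaks plus log10 P(f) = b − log10(k + f^χ). Calculate the knee frequency as k^(1/χ), flagging values outside 1–45 Hz. Then tabulate it by patient and stage beside χ and your original slope.

You will probably find the knee far lower in N3, with χ practically level across all three stages. Switching to 30–45 Hz slopes will not rescue the conversion. Those are often steepest in REM, and χ follows that ranking no more than it follows yours.

If your table shows this pattern, make knee frequency the main quantity your simulation must reproduce, with a shared target for χ. A knee shift alone does not identify a change in synaptic balance. Support for a common exponent is still preliminary, so test it against a preset equivalence margin before imposing it.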